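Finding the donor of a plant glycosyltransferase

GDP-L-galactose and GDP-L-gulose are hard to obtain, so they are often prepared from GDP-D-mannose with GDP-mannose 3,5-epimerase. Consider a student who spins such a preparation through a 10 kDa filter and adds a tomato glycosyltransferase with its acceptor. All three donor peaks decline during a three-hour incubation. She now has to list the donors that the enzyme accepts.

Three declining peaks are compatible with a single donor. Epimerase activity can survive filtration and refill the consumed isomer at the expense of the other two. The evidence for this is indirect and comes from one system, so each preparation needs its own test.

Add fresh GDP-D-mannose to some filtrate and follow it for three hours without transferase. Conversion to the other isomers reveals activity, which an undisturbed equilibrium mixture would conceal. If conversion occurs, remove the epimerase by another method, check that the sugars are intact and test again.

Next, identify the glycosylated products, beginning with early samples. Each accepted donor should normally give its own product, so a lone product suggests interconversion once comigration is excluded. Confirm the assignments with GDP-D-mannose never exposed to epimerase, and with the other donors purified where possible. Balance donor loss against product and GDP release, allowing for breakdown in a control without transferase.

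List a donor only when interconversion cannot explain its consumption. Until then, product formation shows only that at least one is accepted.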